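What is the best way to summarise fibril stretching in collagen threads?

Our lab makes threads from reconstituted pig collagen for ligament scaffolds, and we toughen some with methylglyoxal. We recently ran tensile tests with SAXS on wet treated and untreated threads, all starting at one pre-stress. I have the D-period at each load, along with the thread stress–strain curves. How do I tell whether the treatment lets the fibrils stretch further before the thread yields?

Accepted answer: Cross-linking can change the D-period before your test even begins. In tendon, high methylglyoxal doses can shorten it by a nanometre or two, which is much of what an untreated fibril gains before yielding. Two threads could thus yield at an identical period yet give very different values of (D − D₀)/D₀. Reconstituted collagen may behave differently, so check your own starting values.

Set the group difference in D₀ beside the untreated extension to yield. If it is trivial, use strain. If not, draw every stress curve against D in nanometres and compare D at one endpoint, such as 0.2% offset yield. Fit two Gaussians wherever a peak has split.

Report all three terms of Δextension = ΔD_yield − ΔD₀ with confidence intervals, where Δ is treated minus untreated. Only ΔD_yield tells you whether treated fibrils reach a longer period. Quote stiffness in MPa/nm from the steepest part of the smoothed curve of fibril stress against D, and list percentages alongside.

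Using D − D₀ alone leaves the offset in place, while borrowing the untreated D₀ can give loaded fibrils negative strains.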